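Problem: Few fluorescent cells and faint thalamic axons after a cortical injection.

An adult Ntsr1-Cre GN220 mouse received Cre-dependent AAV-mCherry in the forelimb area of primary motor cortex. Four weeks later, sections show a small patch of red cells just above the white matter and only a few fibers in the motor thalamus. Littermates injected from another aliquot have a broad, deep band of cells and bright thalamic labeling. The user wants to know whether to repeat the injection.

Treat this as a probable weak injection. Sparse Ntsr1-Cre labeling needs a different reading in medial prefrontal cortex, where the line can mark layer 5a cells that project to the nucleus accumbens. Reports there are mixed, and anyone working there should check layers and targets in their own mice. This injection, however, is in primary motor cortex, where the line labels layer 6 corticothalamic cells. The deep somata and thalamic fibers fit that pattern, so ordinary troubleshooting applies.

1. Find the needle track and compare it with the atlas. A tip that stopped too shallow or entered the white matter may have delivered little virus to layer 6.
2. Read the surgical record for a clogged pipette, backflow, or early withdrawal. Confirm that the intended volume actually left the pipette.
3. Compare the histories of the two aliquots, including lot, dilution, storage, and repeated thawing. Bright labeling in littermates points toward delivery or this particular tube.
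4. Immunostain mCherry in sections from the weak brain and a bright one, and image them with identical settings. Native fluorescence misses thin axons and some cell bodies.
5. Count labeled somata at matching section intervals. A small number of corticothalamic cells is enough to explain a faint terminal field.
6. Apply your usual inclusion criteria for placement and spread. If the animal fails them, record the reason and exclude it.
7. Repeat with a fresh aliquot. Check pipette flow beforehand, inject slowly, and wait several minutes before withdrawing.

For accepted animals, measure thalamic axon length, divide it by the imaged volume, and continue with the planned analysis. Nothing in this case calls for a search for other projection classes or a change of driver line.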